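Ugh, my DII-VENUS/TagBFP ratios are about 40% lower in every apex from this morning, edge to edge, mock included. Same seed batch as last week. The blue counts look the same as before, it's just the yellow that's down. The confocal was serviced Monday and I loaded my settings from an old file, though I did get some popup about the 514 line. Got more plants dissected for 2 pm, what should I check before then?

Most likely the 514 nm line is delivering less light since the service, or your old settings didn't load properly. A uniform drop in yellow alone, mock included, fits either.

1. Reload the file and read the popup. Compare this morning's metadata with last week's for laser line and power, dichroic, emission window, gain and pinhole, and restore anything that changed.
2. If 514 comes from an argon laser, check that it's out of standby, at its usual tube current and warmed up for 30 minutes or so.
3. If everything matches, ask the facility what was adjusted and have them measure 514 power at the objective, or reimage a fluorescent slide you have earlier readings for. Low output needs realignment or recalibration, while normal output points to the detection side.

Test any fix on a spare untreated apex. If it isn't solved by 2 pm, go ahead anyway, provided VENUS is well above background in your dimmest nuclei. Raise the 514 power if necessary, then hold it fixed and include mocks throughout the session.

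This morning's data are probably usable too. Subtract background and normalize to the mocks taken at the same settings, but don't pool raw ratios with last week's.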